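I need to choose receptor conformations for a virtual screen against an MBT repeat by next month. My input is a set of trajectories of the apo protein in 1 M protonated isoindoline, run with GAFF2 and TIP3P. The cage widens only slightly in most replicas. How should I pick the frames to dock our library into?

The natural move is to take the widest cages, but check probe mixing first. Even charged aromatics can stack, depleting free probes and undersampling opening. Look for persistent clusters and a strong ring-centre radial distribution peak at 3.5–6 Å. If you find them, rerun with an uncharged dummy atom at each ring centre. Give dummy pairs Lennard-Jones parameters Rmin = 12 Å (Amber's Rmin/2 is 6 Å) and ε = 0.0001 kcal/mol, and zero all other dummy interactions. These values are only lightly tested, so confirm that the peak disappears before selecting well-mixed frames.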